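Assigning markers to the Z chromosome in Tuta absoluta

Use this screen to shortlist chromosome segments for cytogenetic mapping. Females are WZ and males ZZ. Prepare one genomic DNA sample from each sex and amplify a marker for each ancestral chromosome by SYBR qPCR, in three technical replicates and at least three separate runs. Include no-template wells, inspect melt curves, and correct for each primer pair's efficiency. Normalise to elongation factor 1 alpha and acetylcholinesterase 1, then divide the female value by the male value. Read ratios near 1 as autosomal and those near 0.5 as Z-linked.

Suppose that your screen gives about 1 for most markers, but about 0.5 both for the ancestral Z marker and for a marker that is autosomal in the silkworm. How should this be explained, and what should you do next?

I picture the unexpected marker as a stretch of template. Extraction, storage and heating separate it from its chromosome but preserve its abundance relative to other loci. At 0.5, it meets its primers half as often in female DNA, just as the ancestral Z marker does.

Could the references be misleading me? If both were Z-linked, autosomes would read about 2 and the Z about 1. With one Z-linked, geometric averaging would give roughly 1.4 and 0.7. Most markers at 1 and the known Z at 0.5 rule that out.

The template might instead carry a deletion or primer-site mismatch on one allele in this particular female. That is possible, but less likely than Z linkage and easily checked.

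My reading is that this ancestrally autosomal segment has joined the Z, most probably through a fusion forming a neo-Z, with its W counterpart lost or too diverged to amplify. One marker cannot distinguish a whole-chromosome fusion from a smaller translocation. I would test further genes along that silkworm chromosome in fresh individuals, then use BAC-FISH on female pachytene spreads to see whether those genes and ancestral Z probes map to the same chromosome in the WZ bivalent.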